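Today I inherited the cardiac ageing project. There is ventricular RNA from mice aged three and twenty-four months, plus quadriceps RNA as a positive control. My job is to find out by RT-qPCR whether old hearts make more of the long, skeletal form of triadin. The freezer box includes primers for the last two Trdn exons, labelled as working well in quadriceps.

Working in quadriceps does not make them specific in heart. There, the internal Trdn-as promoter also produces a sense RNA, joining an unannotated first exon to Trdn's downstream exons. I would be mistaking that RNA for long triadin and could miss a real rise with age.

I need a forward primer on the 5′ side of that promoter. I will amplify the spliced product from shared sequence around exon 8 into skeletal-specific exons 9–10, avoiding the cardiac-specific end. Since TRISK51 can amplify too, I will want a western blot before claiming TRISK95.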